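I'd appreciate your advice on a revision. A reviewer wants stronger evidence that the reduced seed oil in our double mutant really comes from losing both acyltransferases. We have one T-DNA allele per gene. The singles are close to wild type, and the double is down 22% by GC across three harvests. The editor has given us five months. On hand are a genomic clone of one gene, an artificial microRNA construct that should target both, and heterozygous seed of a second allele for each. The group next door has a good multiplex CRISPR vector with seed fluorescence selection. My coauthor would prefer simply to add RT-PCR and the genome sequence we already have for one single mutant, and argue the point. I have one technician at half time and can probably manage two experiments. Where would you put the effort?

I'd complement the double with the genomic clone and make a fresh CRISPR double in wild type. One gene should restore oil, since the singles are nearly normal, and new alleles test the need to lose both. Your coauthor's data are worth adding but cannot exclude background mutations. Report the sequence for that single only, since the double could differ by a rearrangement even beside the insertion they share.

Sow for dipping now, because five months barely reaches T2 seed. Measure about ten independent complemented lines and several T1 plants with both genes knocked out, alongside wild type and the original double. Screen plenty, as many will be mosaic.

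Crossing the second alleles would take six or seven months, but make the cross as cheap insurance and request an extension early if editing disappoints. Skip the microRNA, since partial knockdown could be inconclusive.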